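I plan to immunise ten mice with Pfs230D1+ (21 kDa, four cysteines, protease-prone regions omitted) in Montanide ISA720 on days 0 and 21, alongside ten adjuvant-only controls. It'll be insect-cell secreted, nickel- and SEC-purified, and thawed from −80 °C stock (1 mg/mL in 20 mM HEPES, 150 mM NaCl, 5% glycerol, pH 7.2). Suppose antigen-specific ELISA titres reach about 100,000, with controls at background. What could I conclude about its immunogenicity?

You could conclude that Pfs230D1+ is strongly immunogenic in mice when given twice in ISA720. A titre around 100,000 is a substantial antibody response, and background readings in ten controls rule out the adjuvant alone or nonspecific serum binding as the explanation.

I do wonder whether thawing could degrade or aggregate the protein, since aggregates can boost antibody responses. But a sizeable fraction would have to be altered for you to be testing a materially different immunogen. This is a small, disulfide-stabilised domain with its protease-prone regions removed, purified by SEC and kept at −80 °C at modest concentration in buffered saline with glycerol. An ordinary thaw should do little to it, and any boost from trace aggregate should be minor beside that from the adjuvant. I'd take the result at face value.

I would report the individual titres and their geometric mean as evidence of a robust antigen-specific response. The ELISA measures binding, so claiming transmission-blocking activity would be a separate step, requiring a membrane feeding assay.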